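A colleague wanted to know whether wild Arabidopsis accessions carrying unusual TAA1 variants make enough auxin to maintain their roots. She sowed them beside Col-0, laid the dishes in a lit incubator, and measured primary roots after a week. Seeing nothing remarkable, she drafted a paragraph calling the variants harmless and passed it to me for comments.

The conclusion is premature, because even the taa1 mutant wei8 can pass that test. Repeat it with the plates upright for three days of darkness and then four of constant light, including Col-0 and wei8 on each. This should give wei8 badly misdirected roots and degenerating meristems, reminiscent of wei8 tar2. Score downward distance divided by root length, and inspect stained tips. Trust negatives only if the controls differ clearly. Support comes mainly from one mutant, and accessions may behave differently, so test any suspect variant by rescue with functional TAA1.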